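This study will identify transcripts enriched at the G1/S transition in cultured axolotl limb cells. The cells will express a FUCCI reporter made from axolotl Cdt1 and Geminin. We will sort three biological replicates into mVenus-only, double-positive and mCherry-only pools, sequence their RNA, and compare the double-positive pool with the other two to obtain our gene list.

Such cultures can also be double-positive from G2/M through mitosis, which would put mitotic transcripts on our list. As laboratories disagree, we will first check mitotic colors and DNA content. Mitoses showing only mCherry, with near-G1 DNA in double-positives, will justify the planned comparison. If both windows appear, a parallel dish will receive EdU for a period spanning G2 plus M. Its unlabeled double-positives will count as G1/S and its labeled ones as probable G2/M. We will then report the sequenced pool as mixed, together with its estimated G1/S share.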